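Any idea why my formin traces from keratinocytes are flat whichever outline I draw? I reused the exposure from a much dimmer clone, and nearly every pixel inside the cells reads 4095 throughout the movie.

Your images are saturated. A 12-bit image tops out at 4095, so the exposure from the dimmer clone has pushed nearly everything to the ceiling, and any outline gives the same flat line. Those intensities can't be recovered, so you'll need to record again, although the movies may still be useful for cell shape and movement.

- Cut the exposure or illumination to about a quarter, then keep halving until the brightest formin structures read roughly 2000 to 3000. That leaves room for peaks. On a point scanner, reduce laser power and detector gain.
- Judge this with the histogram or saturation indicator on your brightest cells, since changing display contrast doesn't affect the data.
- Record a short test and plot a few small cortical regions before the full run, because whole-cell means can hide local recruitment.

Keep the new settings fixed across conditions. If you need to compare brightness between clones, set them using the brightest one.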